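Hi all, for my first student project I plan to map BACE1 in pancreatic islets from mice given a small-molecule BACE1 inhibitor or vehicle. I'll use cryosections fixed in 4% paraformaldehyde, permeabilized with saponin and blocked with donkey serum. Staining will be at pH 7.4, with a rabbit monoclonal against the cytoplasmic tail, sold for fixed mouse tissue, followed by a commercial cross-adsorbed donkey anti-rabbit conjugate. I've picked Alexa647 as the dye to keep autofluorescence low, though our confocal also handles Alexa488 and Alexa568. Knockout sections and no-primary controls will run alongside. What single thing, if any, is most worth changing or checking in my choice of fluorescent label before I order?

The label must stand out from tissue background, resolve the structures of interest and report equally in both treatment groups. Fixed pancreas fluoresces most strongly in the blue and green, through flavins, lipofuscin and aldehyde products. This background is much weaker near 670 nm, where Alexa647 emits, and the no-primary and knockout sections will reveal what remains, along with any nonspecific binding.

The longer wavelength costs some resolution. With a 1.4 NA objective, the lateral limit is about 290 nm, compared with about 230 nm for Alexa488. Islet cells are roughly 10 µm across and islets around 100 µm, so a 60 nm difference is immaterial for mapping.

An interaction with the treatment would be more serious. However, the inhibitor occupies the catalytic site on the luminal side of the membrane, whereas the antibody binds the cytoplasmic tail, across a bilayer about 5 nm thick. The dye sits on a secondary antibody and has no reason to compete with the drug. Any drug-induced change in BACE1 abundance or location would be a biological result, seen with any fluorophore.

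BACE1 also resides in acidic compartments, but fixation and permeabilization abolish their pH gradients, and Alexa647 is essentially insensitive to pH from about 4 to 10 anyway. Access through saponin pores is governed by the 150 kDa antibody, to which a few dyes of roughly 1 kDa each add little. Bleaching should be modest over ordinary confocal stacks and similar in both groups.

None of these effects poses an appreciable risk to the experiment, so nothing about the label needs changing or additional checking. The Alexa647 conjugate can be ordered as planned.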